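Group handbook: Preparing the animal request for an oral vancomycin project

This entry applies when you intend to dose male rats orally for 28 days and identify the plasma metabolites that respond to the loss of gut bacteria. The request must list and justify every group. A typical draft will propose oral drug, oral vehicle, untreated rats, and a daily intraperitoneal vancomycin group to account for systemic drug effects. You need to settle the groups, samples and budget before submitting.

1. **Add an intraperitoneal vehicle group.** Each route needs its own control, or the effects of injection will be mixed with those of the drug.

2. **Describe the injected drug group as a candidate baseline.** Male rats given repeated intraperitoneal vancomycin have reduced plasma hippuric acid and secondary bile acids, overlapping with the oral response. This may reflect either bacterial or host effects. In the first case, correcting for that group would shrink the very changes you want to identify.

3. **Budget for fecal testing in both injected groups.** This matters most, because it decides whether you can use the baseline. Schedule collections before dosing, near day 7 and at termination. Request a vancomycin assay and, ideally, fecal bile acids or 16S sequencing. Keep the drug assay if money is short, since a steady 16S profile alone can give false reassurance.

4. **Write the day 7 decision into the request.** If drug is detected or bacterial readouts shift, try another route with its own vehicle. Subcutaneous or intravenous vancomycin needs the same verification, as neither is established as sparing the gut. If both results are negative, continue with the baseline provisionally, subject to the terminal samples.

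5. **Reserve plasma for kidney injury markers.** You will need to investigate host causes if metabolites fall while the feces remain clear.

6. **Specify the plasma analysis.** Sample on days 7, 14 and 28, and use log10(value / same-day median of this study's untreated rats). Include treatment and day as fixed effects and animal as a random effect to handle repeated sampling. Compare each drug group with its matching vehicle.

7. **Decide now what happens if fecal assays are unaffordable.** The injected group will then be unable to justify a correction. Keep it only if its response is of interest in itself, and state in the request that each route will be reported against its own vehicle, with no subtraction.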